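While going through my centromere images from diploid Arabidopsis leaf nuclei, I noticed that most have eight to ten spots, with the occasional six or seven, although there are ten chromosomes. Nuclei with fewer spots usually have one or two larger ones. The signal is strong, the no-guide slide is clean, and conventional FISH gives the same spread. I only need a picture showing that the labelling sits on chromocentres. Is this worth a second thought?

No, that is what Arabidopsis leaf nuclei normally look like. Ten chromosomes give at most about ten centromere spots in a typical diploid nucleus, and neighbouring centromeres often share a chromocentre or lie too close to resolve. That gives you fewer, larger spots, just as you see. With a clean no-guide slide and the same spread by FISH, you already have the controls you need.

For the picture:

1. Choose an intact, well-flattened nucleus with eight to ten spots and distinct DAPI-bright chromocentres.
2. Take a short z-stack at about 0.3 µm steps, without saturating either channel. Check the overlap in single planes, then show the best plane or a maximum projection.
3. Show DAPI and the centromere signal separately in greyscale, alongside a merge with a scale bar. The label may cover only part of each chromocentre, because these also contain pericentromeric heterochromatin and sometimes rDNA.

In the legend, you can simply say that nuclei typically showed eight to ten foci, consistent with some centromeres associating.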